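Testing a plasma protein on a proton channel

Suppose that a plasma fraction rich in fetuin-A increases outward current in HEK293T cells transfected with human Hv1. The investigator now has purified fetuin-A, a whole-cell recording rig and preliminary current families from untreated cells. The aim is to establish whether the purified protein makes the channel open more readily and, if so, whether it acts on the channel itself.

The most consequential choice is the bath. Because trace zinc inhibits Hv1, adding EGTA or EDTA throughout seems prudent. However, either chelator alone displaces activation by approximately −40 mV in HEK293T cells, and a real activator may then have no further effect. The search must be made without chelator.

1. Prepare a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no added divalent ions. For the pipette, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Supplement a separate portion of bath with 1 mM EGTA. Before the main series, compare bath alone, fetuin-A, EGTA and their combination at equal pH. Masking varies, so repeat this for every new protein or cell type.

3. From a holding potential of −60 mV, deliver 1.5 s steps up to +60 mV at 10 s intervals. Use 500 µM albumin as a positive control and check washout.

4. Obtain conductance from G = I/(V − Vrev), with Vrev the reversal potential. Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)], where V½ is the midpoint, z the effective gating charge, F the Faraday constant, R the gas constant and T the absolute temperature. Compare the protein's shift in V½ with and without EGTA.

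5. If fetuin-A activates, repeat on H140A, which binds zinc roughly 30 times more weakly. A preserved response argues against simple zinc removal.

6. Look for a specific contact by mutating the S3–S4 loop or exchanging it with that of an insensitive homolog. Changes at H193 are ambiguous because this residue also coordinates zinc.

7. Verify association by FRET or single-molecule colocalization, with an unrelated protein of similar mass as the negative control.

Loss of activation in EGTA cannot exclude binding, which may persist after gating is saturated. Equally, a shift in plain bath cannot prove binding. The chelator's mechanism remains unresolved, and metal removal may play a part.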